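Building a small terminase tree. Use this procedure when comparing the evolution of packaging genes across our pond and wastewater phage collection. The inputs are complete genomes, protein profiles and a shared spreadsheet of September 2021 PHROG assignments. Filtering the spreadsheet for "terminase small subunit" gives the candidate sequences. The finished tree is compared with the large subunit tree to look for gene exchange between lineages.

1. Count candidates per genome before aligning. One is normal, so favor the copy beside the large subunit and investigate extras. An unrelated protein can produce a branch that looks like gene exchange.
2. Flag phrog_800 whatever its score, since scores support membership without validating names. In Kuttervirus it is probably a deoxynucleoside kinase, given its structural matches, nucleotide metabolism neighbors and distance from the terminase pair. This has been inferred computationally.
3. Compare all candidates with pdb70 for independent evidence. Require probability above 80% and E-value below 1e-3, and inspect coverage because one small shared domain is insufficient.
4. Examine adjacent genes. When they and the structure support another function, relabel the protein and drop it from the alignment, noting the original label, release and evidence. Set unresolved cases aside as uncertain. Never exclude on position alone, as phage genomes are mosaic.
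5. Confirm that each affected genome retains a small subunit and that relatives share the arrangement. Shared labels prove nothing further, because they come from one database.
6. Align the retained proteins and build the tree.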